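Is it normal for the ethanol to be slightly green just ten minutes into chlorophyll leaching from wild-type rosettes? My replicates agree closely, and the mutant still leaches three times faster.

Yes, that's normal. Wild-type cuticle slows chlorophyll loss rather than stopping it, and some pigment also escapes through the cut stem, so a faint green tint at ten minutes in the usual 80% ethanol is expected. With close replicates and a threefold difference from the mutant, your assay is working and I wouldn't change it.

For the final figure, a few things are worth doing if you haven't already:

1. Express each time point as a percentage of that rosette's total chlorophyll, measured after extraction overnight or until the tissue is white. This allows for differences in size and pigment content.
2. Compare rates over the early, roughly linear part of the curve, because the mutant will plateau first and later points will understate the difference. Sampling every ten minutes for an hour usually covers it.
3. Keep the tubes capped and in dim light, read at 647 and 664 nm, and either return each aliquot or correct for the volume removed.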